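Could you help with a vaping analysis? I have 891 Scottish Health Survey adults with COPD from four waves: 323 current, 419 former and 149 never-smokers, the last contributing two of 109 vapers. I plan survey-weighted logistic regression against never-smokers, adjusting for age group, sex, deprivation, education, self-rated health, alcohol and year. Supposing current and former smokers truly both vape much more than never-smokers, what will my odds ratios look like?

Logistic regression compares each group's odds of vaping with those of the reference group, and its precision depends mostly on the smallest cell count. Your never-smokers have odds of 2 to 147, a prevalence of 1.3%. Current and former smokers together have odds of 107 to 635, or 14.4%. The crude odds ratio is therefore about 12, with a rough 95% interval of 3 to 50.

With only two reference events, could sparse-data bias be producing the association? It can push an estimate upwards, but it cannot account for a gap this large. If never-smokers vaped as often as the others, you would expect about 21 vapers among them. Even tripling your two to six would leave an odds ratio of about 4. What the small count limits is precision: one more never-smoking vaper would bring the estimate to about 8, and one fewer would raise it to about 25.

Expect large odds ratios for both current and former smokers, probably around 10 to 20, with wide intervals whose lower limits are likely to stay well above 1. The exact values will depend on adjustment and on the survey weights those two people carry. Report the counts alongside the intervals, and conclude that vaping is much more common in patients with a smoking history, although the exact multiple is loosely estimated.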